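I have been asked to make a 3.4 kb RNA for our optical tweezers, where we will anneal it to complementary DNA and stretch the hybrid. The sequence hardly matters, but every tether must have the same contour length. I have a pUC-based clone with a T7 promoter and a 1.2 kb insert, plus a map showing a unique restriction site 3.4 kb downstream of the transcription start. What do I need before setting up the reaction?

First I need to see what the polymerase would cross. On my map, the replication origin begins at 1.7 kb. A pUC origin can stop roughly half of T7 polymerases despite having no annotated terminator, so even perfectly cut DNA could give me two RNA lengths. I will therefore clone in another 1.9 kb and end the template at 3.4 kb, ahead of the relocated origin. Stopping may vary with orientation and conditions, and the new insert could have its own stops, so I will check the RNA on a denaturing gel before making tethers.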